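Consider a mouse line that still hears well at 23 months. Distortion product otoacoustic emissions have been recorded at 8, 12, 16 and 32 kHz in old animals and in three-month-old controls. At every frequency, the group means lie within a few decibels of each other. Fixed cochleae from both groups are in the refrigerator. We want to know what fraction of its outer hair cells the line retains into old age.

Start with the signal. Two tones drive outer hair cells along a stretch of cochlea, and the microphone records their combined distortion. Amplitude therefore depends on cell number, output per cell and which regions contribute. One measurement cannot fix all three unknowns.

Survivors might sustain the signal, healthier basal cells might contribute at high stimulus levels, or the frequency map might be off. The explanation is unsettled, but nearly youthful emissions can accompany local losses of roughly half to three quarters. That range rests on males of one strain and cannot convert decibels into cells.

It follows that number must be measured directly. Label whole mounts with phalloidin and myosin VI, and count outer hair cells per 100 micrometers, separately from inner hair cells. Because loss can begin apically, sample from apex to base, including all four test places.

Starting density varies with strain and position, so the denominator must match both:

Percent survival = 100 × old density / mean young density at the same place.

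Compare this with each amplitude change. Where they conflict, check the map and adjacent fields. A confirmed low count stands, however normal the emission.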